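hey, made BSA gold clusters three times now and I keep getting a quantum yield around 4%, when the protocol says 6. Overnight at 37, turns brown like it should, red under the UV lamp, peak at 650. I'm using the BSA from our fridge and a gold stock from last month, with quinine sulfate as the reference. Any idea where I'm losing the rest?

You may not be losing anything. Brown solution, red glow and a 650 nm peak all point to a good synthesis, and 4% against a reported 6% is within ordinary variation between labs. I'd check the measurement before changing the recipe.

The likeliest culprit is comparing a blue standard with a red emitter. Many detectors are much less sensitive at 650 nm than at 450, so make sure emission correction is on and you integrate the whole red tail, to about 850 nm if possible. Excite both solutions at 350 nm with identical slits and absorbance below 0.1. For the cluster scan, use a long-pass filter to remove second-order scatter at 700 nm, allowing for its transmission. Make the quinine fresh in 0.5 M sulfuric acid and use 0.546. Measuring an existing batch on another corrected instrument, ideally with an integrating sphere, is the quickest way to settle it.

If the gap is real, I'd suspect reaction pH or the BSA grade, so read the label. Lower purity could explain a gap this size, and defatting costs a little too, since bound fatty acids modestly brighten the clusters. The effect may vary by recipe, so run a ≥98% BSA that hasn't been defatted alongside yours, both freshly dissolved. The usual recipe is 5 mL each of 50 mg/mL BSA and 10 mM gold, stirred hard for two minutes before adding 0.5 mL of 1 M NaOH. Use fresh base and confirm a pH near 12. Sample at 12 and 24 hours in case the emission is still growing. Month-old gold stock is normally fine if it was kept dark and is still clear yellow.

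If everything still gives 4%, report that with your method and carry on. It's plenty for most sensing and imaging.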